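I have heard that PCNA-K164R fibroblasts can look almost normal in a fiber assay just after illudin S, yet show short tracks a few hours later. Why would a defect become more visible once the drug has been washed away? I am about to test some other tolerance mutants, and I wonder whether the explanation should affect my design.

The effect is real, but its cause has not been settled. In at least one SV40-transformed human fibroblast line, K164R tracks are slightly shortened directly after treatment and significantly shortened 3 h after washout. Wild-type tracks show no significant shortening at that later time.

Illudin S has to be reduced before it can alkylate DNA, so adducts might go on forming after the wash. Alternatively, they might form early, with stalled forks and the cellular response accumulating over hours. Track lengths alone will not choose between these ideas, and waiting helps under either.

Give 25 µM CldU for 30 min and 50 ng/ml illudin S for 1 h. Follow with 3 h in drug-free medium, then 250 µM IdU for 30 min. Include wild type and vehicle, and compare track lengths without requiring the colors to be joined. If your line or dose differs, first try 0 and 3 h waits on wild-type and K164R cells, with and without drug. Build your mutant experiment around the delayed pulse, and accept negatives once K164R shows shortening.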